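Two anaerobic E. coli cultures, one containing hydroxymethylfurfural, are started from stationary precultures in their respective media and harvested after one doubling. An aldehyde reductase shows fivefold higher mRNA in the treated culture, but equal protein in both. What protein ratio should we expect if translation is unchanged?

After one doubling, half the biomass is inherited and half is new. A stable protein's ratio is therefore (T/2 + 5/2)/(C/2 + 1/2), where T and C are treated and control inoculum levels relative to steadily growing controls. This equals one whenever C = T + 4.

Such a reversal is plausible because untreated precultures accumulate acetaldehyde, inducing detoxification enzymes, while treated ones clear their additive and relax. It can happen in matched media, without classic stationary-phase genes appearing. Measure T and C separately and substitute them before inferring altered translation.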